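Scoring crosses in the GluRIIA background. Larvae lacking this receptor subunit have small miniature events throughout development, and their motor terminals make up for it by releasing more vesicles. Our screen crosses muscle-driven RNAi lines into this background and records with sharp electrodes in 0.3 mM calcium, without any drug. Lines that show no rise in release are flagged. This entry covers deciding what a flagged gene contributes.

These recordings combine two conditions: potentiation is induced in the living larva, but its expression is measured in your saline. Low bath calcium can completely conceal potentiation that was induced normally, even with RNAi confined to muscle.

1. Record again at 1.5 mM calcium, leaving magnesium alone. This matters most, because the defect may disappear near physiological calcium.
2. Include wild type, GluRIIA, RNAi alone and the combination. Baseline release may fall short only in high calcium.
3. Clamp with two electrodes, since nonlinear summation of voltage can mask deficits.
4. Compute quantal content as mean evoked amplitude over mean miniature amplitude. Compare each GluRIIA group with its receptor-intact partner. Complete compensation doubles release when miniatures halve.
5. If compensation returns, try 0.5, 0.7 and 1.0 mM, since the transition can be sharp. Log the line as having calcium-sensitive expression, because only the recording conditions changed.
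6. If it never returns while controls compensate, log the gene as required over the tested range, stage unknown. Both outcomes occur, so check every line.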